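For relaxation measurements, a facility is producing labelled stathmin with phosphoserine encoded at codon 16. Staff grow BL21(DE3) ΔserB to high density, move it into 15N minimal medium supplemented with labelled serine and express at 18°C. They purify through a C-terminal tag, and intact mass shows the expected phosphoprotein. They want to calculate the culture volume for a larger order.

A ribosome at an amber codon inserts phosphoserine, misreads or terminates. Call those rates P, M and T. Before any dephosphorylation, the modified share of full-length protein is f = P/(P + M). Without release factor 1, T nearly vanishes and M can dominate in dense, cool cultures, making dilute, warm growth necessary. This BL21 strain keeps the factor, so failures mostly become untagged fragments and f stays high. Staff should keep their protocol, measure f by Phos-tag and use volume = required mass/(purified yield per litre × f × further recovery).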